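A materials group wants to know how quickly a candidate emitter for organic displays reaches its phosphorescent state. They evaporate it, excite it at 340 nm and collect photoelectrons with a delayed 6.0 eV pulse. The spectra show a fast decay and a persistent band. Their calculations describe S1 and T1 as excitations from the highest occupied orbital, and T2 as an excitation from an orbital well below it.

T2 has its hole in a different orbital from either neighbor, which changes what it takes to detect it.

The signal is S(t) = Σ σᵢPᵢ(t), where Pᵢ is a state's population and σᵢ is its ionization cross section. A missing term means that either factor is small. Assuming rapid decay considers only Pᵢ.

To find σᵢ, note that light chiefly ejects the excited electron while the others stay put. Each state therefore favors the cation state with the same hole. Energy conservation gives

eKE ≈ 6.0 eV − [E(that cation state) − E(excited state)],

with both energies evaluated at the excited state's geometry. If this electron kinetic energy is negative, the main channel closes and σᵢ becomes small, however long the state lives. Denser delays cannot restore it.

Evaluate this expression for every state, particularly triplets lacking low-lying singlet counterparts. It only predicts a blind spot, so test negative or marginal cases with extreme-ultraviolet photons at high binding energy, or with transient absorption pumped at 340 nm. Label any solution lifetimes as such.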